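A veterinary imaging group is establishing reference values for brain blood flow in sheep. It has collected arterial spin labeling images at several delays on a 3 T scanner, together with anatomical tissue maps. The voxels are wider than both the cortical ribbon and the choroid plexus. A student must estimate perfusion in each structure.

The usual correction models only gray and white matter, which wrongly treats cerebrospinal fluid (CSF) as free of label.

Question 1: How does this distort the reference values?

Answer: Labeled water enters CSF, where a T1 near 4.3 s preserves it, and the fit attributes it mostly to gray matter. In people, expect an excess near 10% for cortex and 30% for plexus. These figures are provisional and may differ in sheep, so compare fits with and without CSF.

Question 2: What should the student calculate?

Answer: She should verify that the plexus is labeled gray, align the fractions with the perfusion images, and subtract a fitted arterial component. For each delay, she solves ΔM = g·G + w·W + c·C across small neighborhoods, such as 5×5 voxels, where g, w and c are the gray, white and CSF fractions. A kinetic fit to G yields perfusion.

Question 3: Does C measure blood–CSF exchange?

Answer: It does not, because arteries traversing the fluid contribute even after subtraction. An early peak that fades quickly exposes them, whereas true CSF signal builds slowly.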